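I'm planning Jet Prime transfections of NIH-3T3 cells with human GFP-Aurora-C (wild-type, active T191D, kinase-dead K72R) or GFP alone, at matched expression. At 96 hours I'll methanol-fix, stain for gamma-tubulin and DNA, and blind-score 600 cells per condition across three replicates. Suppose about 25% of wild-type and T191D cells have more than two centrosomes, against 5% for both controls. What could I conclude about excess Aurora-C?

I first want to know whether transfection or protein burden could produce this difference. GFP alone and K72R experience the same reagent at matched expression, and both sit at 5%, so neither explains a fivefold rise. Kinase-dead Aurora-C can interfere with Aurora-B by competing for its partners, but there is no sign of that raising the count here.

Next I wonder whether the gamma-tubulin spots are really centrosomes. Fragmented pericentriolar material can give extra foci, particularly in mitosis. To explain the result, though, it would have to mislead the scorer in about one cell in five, and most cells at 96 hours will be in interphase, where methanol fixation usually gives clear, compact spots. I think that is unlikely to account for the effect.

The question that matters more is how the cells acquired them. Aurora-C can bind INCENP and disturb the machinery that controls chromosome segregation and cytokinesis. A cell that fails to divide keeps both centrosomes and can duplicate them to four in the next S phase. Four days allows several cycles, so this route could supply much or all of the increase without any fault in centrosome duplication itself. That leaves the amplification real but its mechanism open. The DNA stain will help, because extra centrosomes concentrated in multinucleate or large-nucleated cells would favour failed division, whereas extra centrosomes in cells of normal DNA content would favour overduplication.

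I would conclude that excess Aurora-C causes supernumerary centrosomes to accumulate in NIH-3T3 cells, raising their frequency about fivefold, and that this requires its kinase activity. Wild-type protein is sufficient, and T191D adds nothing detectable at this expression level and time. I would record nuclear number and size during scoring, since failed cytokinesis is the likeliest route, and would stop short of claiming that Aurora-C directly drives centrosome duplication.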